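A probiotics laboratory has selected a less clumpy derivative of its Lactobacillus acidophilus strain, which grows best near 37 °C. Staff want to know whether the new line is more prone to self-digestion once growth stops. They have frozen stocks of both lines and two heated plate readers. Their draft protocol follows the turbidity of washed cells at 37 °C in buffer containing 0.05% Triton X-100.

**1. What could the draft overlook?**

It could miss a membrane-dependent difference, because detergent makes both lines permeable. Yet plain buffer at the growth optimum may yield too little lysis for a useful comparison. Moderate warming offers another way to speed it up.

**2. How should the protocol change?**

Staff should pair two temperatures with the presence and absence of Triton, treating the warmer, detergent-free wells as a central test. Lactococci are compared at 30 and 37 °C, so this organism might be tried at 37 and 44 °C. At least three independent cultures per line are washed, adjusted to OD600 about 0.7 in 50 mM potassium phosphate, pH 7.0, and split four ways. Plates are shaken and read every 15 minutes. After blank subtraction, percentage lysis equals 100 × (1 − ODt/OD0).

**3. How far can they trust the outcome?**

A gap within one condition should exceed replicate variation and survive another day's repeat. Wells that barely lyse settle little. Support comes from a single lactococcal family, so they must check that warming helps here and test product stability separately.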